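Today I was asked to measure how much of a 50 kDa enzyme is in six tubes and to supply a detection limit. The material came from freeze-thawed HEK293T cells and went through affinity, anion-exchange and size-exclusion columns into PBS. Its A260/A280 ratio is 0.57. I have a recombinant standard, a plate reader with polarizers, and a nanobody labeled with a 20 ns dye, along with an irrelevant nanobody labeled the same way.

Freeze-thawed cells and a long-lifetime probe make me consider nucleic acids. In crude supernatant, DNA and RNA stay dissolved through a hard spin and can raise the free probe's anisotropy. If I had that material, I would digest it before trusting a blank.

These tubes, though, have been through three columns, and a ratio of 0.57 is what I expect of clean protein. A nuclease would have essentially nothing to remove, and a warm incubation would only put the enzyme at risk. I'll run the ordinary buffer calibration.

I'll dilute the standard in the same PBS, hold the probe concentration fixed, and read after 10 minutes. Each tube gets a couple of dilutions so that I have readings in the linear region below saturation. Parallel wells with the irrelevant nanobody will give me any small offset to subtract. Replicate wells of probe in PBS will provide the blank standard deviation, σ, and I'll report 3.3σ/slope as the detection limit alongside the six dilution-corrected concentrations.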